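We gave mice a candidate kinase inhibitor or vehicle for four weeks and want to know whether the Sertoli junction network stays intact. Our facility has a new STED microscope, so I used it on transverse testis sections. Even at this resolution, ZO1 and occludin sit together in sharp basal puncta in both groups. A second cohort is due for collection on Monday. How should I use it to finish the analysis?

Spend Monday's tissue on whole-mount tubules and an ordinary confocal microscope. The junctional network lies along the tubule wall, so a transverse section shows mainly where its strands cross the cut. STED sharpens those crossings, but it cannot tell you whether they connect outside the section. Severe fragmentation could leave your puncta looking normal.

1. Separate fresh tubules from treated and vehicle mice in parallel, and remove interstitial cells with brief collagenase digestion.
2. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, then permeabilize, block and label ZO1.
3. Image each tubule from its surface, collecting a stack through the junctions. Make a maximum-intensity projection of the near wall alone, so the opposite wall cannot cover breaks.
4. Confirm that vehicle tubules show linked cell outlines, then look for disconnected fragments after treatment. Cover several regions per animal, since junctions change with stage.

This view may miss subtle damage, and it does not test leakage. Your STED images support only basal colocalization.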